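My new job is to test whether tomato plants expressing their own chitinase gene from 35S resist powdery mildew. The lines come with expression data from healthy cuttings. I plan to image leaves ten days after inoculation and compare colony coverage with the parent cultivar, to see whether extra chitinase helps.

Will there still be extra chitinase in mildewed leaves? In Arabidopsis infiltrated with Pseudomonas, 35S output can slip, hold or grow, with mixed results across labs, so I should check tomato directly. The parent might also induce its own chitinase.

I'll sample inoculated and mock leaves from three plants per genotype and treatment, on days one and ten, and blot for native plus transgenic enzyme against total protein. Unless my lines clearly surpass the infected parent, I'll log equal coverage as inconclusive.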